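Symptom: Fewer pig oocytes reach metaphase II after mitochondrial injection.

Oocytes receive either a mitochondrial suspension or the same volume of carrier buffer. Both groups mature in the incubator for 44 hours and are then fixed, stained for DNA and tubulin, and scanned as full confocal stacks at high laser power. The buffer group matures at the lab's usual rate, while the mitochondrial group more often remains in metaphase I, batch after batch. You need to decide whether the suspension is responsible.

Compare the two groups directly and attribute the shortfall to the suspension. Subtract the treated metaphase II fraction from the buffer fraction within each batch, then report the mean difference with a confidence interval.

Extra controls would be needed if the oocytes had been filmed while maturing, because an injection can lower their tolerance of light and cause an arrest that equally illuminated shams escape. These oocytes were fixed before they met the laser, so scanning cannot have changed how far they progressed. Go on to troubleshoot the dose and preparation of the suspension.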